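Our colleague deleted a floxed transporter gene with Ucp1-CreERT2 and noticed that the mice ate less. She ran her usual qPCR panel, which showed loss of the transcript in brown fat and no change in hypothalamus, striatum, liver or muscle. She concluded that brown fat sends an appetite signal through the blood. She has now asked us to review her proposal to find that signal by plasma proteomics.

The natural first move is to add cortex and gut to the panel, then approve the screen if both look normal. Yet the screen assumes that the effect starts in fat, and those additions cannot establish that. Ucp1-CreERT2 can recombine in a small fraction of choroid plexus cells while every control tissue on her panel reads normal. The plexus makes cerebrospinal fluid, so a transporter there deserves attention.

We recommend first crossing her driver to Rosa26-tdTomato under the feeding experiment's conditions, with Cre-negative and uninduced controls. She should survey organs widely, section the ventricles with the plexus in place, and then test each labeled site for her own deleted allele. If the transporter is lost somewhere it could influence feeding, an independent driver or local deletion should precede proteomics.

Her hypothesis may well survive, since the scant, qualitative evidence for plexus labeling demonstrates no physiological effect. Meanwhile, her proposal should list the tissues measured and identify the choroid plexus as a known site of reporter recombination that she has not examined.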